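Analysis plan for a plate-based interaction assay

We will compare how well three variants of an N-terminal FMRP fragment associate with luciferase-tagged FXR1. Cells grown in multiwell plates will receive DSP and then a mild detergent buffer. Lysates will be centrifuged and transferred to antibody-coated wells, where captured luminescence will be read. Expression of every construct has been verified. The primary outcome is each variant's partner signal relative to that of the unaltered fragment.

The crosslinker concentration will be fixed before variants are compared. Standard 0.5–1 mM treatment can remove most bait during centrifugation, which a luminometer would register as weak binding. We will provisionally use about 100-fold less, 10 µM, for 30 minutes at room temperature. A pilot will cover zero and 0.5–100 µM, because modest dilutions of the standard would never reach the expected 1–10 µM window. That expectation is unverified for these constructs, so both fractions will be immunoblotted for each. We will adopt the highest dose that shifts neither bait nor partner toward the pellet.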